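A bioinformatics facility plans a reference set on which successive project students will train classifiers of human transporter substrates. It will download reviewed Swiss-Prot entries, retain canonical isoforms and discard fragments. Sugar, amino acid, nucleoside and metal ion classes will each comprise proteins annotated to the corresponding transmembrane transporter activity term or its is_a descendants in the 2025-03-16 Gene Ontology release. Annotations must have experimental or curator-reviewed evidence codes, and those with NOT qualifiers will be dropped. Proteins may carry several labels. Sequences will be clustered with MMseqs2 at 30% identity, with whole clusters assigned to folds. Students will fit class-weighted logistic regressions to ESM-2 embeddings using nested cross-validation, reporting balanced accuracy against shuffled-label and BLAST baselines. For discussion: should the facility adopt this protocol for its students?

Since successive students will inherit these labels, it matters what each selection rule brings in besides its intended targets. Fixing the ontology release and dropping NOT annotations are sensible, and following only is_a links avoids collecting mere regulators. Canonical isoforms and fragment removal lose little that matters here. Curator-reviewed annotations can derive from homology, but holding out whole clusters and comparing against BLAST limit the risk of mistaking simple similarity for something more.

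But what if an is_a link is itself wrong? Reasoning only raises that possibility. Limited experimental evidence on the 2025-03-16 release indicates that it files glutamate-gated ion channels (GO:0004970) under amino acid transporters, although glutamate merely opens them. As many as 18 human receptors could be mislabeled, which listing the class by family would reveal.

None of the planned controls would notice. The annotations are correct, so they pass the evidence and NOT filters. Clustering keeps the receptors together without questioning them, while cross-validation and BLAST are scored against the same false labels. Shuffling only measures chance.

I would adopt the protocol only after checking each contributing term against its class definition, removing the GO:0004970 branch from the amino acid class along with any other misfits, and rebuilding labels from direct annotations.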